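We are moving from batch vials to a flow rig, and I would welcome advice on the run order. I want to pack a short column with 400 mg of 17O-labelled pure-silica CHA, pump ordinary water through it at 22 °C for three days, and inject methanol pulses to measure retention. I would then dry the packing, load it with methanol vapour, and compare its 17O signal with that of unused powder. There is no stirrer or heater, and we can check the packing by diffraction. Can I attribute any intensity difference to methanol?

No, because the water itself can lower that signal. Pure-silica CHA exchanges framework oxygen with liquid water at room temperature, and ordinary water takes its label out. Being hydrophobic does not protect it, and neither does the absence of a stirrer, since shaken CHA exchanges too. Those findings come from slurries, so they don't give the size of the loss in a packed bed. Plan for a loss and measure it in your own rig.

Diffraction won't settle the matter. It cannot tell oxygen isotopes apart, and the pattern often barely changes during exchange. Keep it, along with 29Si NMR, for spotting damage such as the silanols CHA gains in water.

First, try separating the two jobs. Pack the column with unlabelled CHA, since retention times need no 17O, and dose methanol vapour onto labelled powder that has stayed dry. Storage isn't guaranteed to preserve enrichment, so take a fresh spectrum of that powder just before dosing.

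If you need spectra of the actual packing, do the following before filling the column.

1. Divide a small portion of the labelled batch into halves.

2. Put one in a small cartridge and pass ordinary water through it without methanol, matching the real run's duration, temperature and water volume per gram. Keep the other dry.

3. Dry both in the same way and weigh them.

4. Acquire short-flip-angle 17O magic-angle-spinning spectra under identical conditions, and compare the intensities per unit mass. A fall greater than your measurement scatter means that the flow treatment has removed label.

After the real run, treat the packing's enrichment as unknown. Dry it and remeasure it against a standard of known enrichment before adding any vapour. Use that spectrum, from the very same powder, as the baseline for the effect of methanol.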